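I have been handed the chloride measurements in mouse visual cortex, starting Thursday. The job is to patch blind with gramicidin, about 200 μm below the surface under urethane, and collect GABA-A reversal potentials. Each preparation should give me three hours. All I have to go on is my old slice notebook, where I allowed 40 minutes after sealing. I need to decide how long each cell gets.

Copying my old allowance would cost me half an hour per dud. With warm, fresh gramicidin at 80 μg/mL, the patches worth having in vivo open within about 10 minutes, and those still above 100 MΩ reportedly never come good.

So I will add the gramicidin to 37 °C internal at the last moment, vortex for 40 seconds and sonicate for 20. My timer starts at the gigaseal. Every half minute I will read the transient from a −10 mV step, taking series resistance in MΩ as 10 over the peak in nA. A steady peak above 0.1 nA means I can record. Anything smaller at minute ten means a new pipette, however tempting the drift looks.

Fast opening should not alarm me. The sign of rupture is a reversal potential that jumps toward 0 mV and stays there.

Since the rule has only one lab's experience behind it, I will plot every early attempt. Widespread failure sends me back to remix. If successes arrive just before the deadline, I will follow a few stragglers before changing it.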